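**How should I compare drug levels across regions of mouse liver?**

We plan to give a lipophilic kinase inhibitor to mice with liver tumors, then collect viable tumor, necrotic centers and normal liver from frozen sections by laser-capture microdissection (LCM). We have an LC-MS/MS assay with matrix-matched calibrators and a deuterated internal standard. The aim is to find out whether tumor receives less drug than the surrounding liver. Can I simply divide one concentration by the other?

**Best answer:** First check that LCM recovers your drug equally from those tissues. Standards added during extraction cannot account for drug that disappeared earlier or never leaves the section.

This matters for SQ109, another lipophilic drug. In γ-irradiated frozen lung from tuberculous rabbits, LCM of cellular rims falls about tenfold short of whole cellular lesion homogenates, against about 2.5-fold for uninvolved lung. That distorts their ratio roughly fourfold. Whether your inhibitor does anything similar in liver is an open question, so measure your own factors.

1. Minimize time at room temperature and optimize extraction. A narrowing gap against homogenates means this is helping, although such care does not eliminate the SQ109 gaps.
2. From a few dosed mice, prepare a homogenate, an immediately extracted section and an adjacent LCM-processed section for both viable tumor and liver. Match their anatomy and pretreatment. If you irradiate samples, add an unirradiated homogenate.
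3. Locate any drop. If only the LCM sample is low, suspect handling. If both sections are low, look at sectioning, extraction or calibration.
4. Where a gap remains, fit a factor for each tissue as homogenate concentration divided by LCM concentration, using the same mice. Multiply the LCM readings by it. Avoid pairing viable tumor with a largely necrotic homogenate, which could erase a real difference.
5. Confirm that scaled readings follow homogenates across mice and sampling times. Since homogenates are your assumed truth, this tests consistency rather than accuracy.
6. If necrotic centers are too small to homogenize, borrow the factor from the most similar tissue, probably viable tumor. It may be wrong, so keep only conclusions that hold over a plausible range of factors.

If LCM matches the homogenates, divide as planned. If all tissues drop equally, keep the ratios and correct the absolute levels. If they drop by different amounts, scale each before dividing.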